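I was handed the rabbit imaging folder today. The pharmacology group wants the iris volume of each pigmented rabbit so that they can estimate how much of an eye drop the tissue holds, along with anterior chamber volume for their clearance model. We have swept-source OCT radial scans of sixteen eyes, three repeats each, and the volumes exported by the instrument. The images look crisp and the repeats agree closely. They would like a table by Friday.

My first impulse is to average the repeats, but an outline that misses the same tissue three times will agree with itself perfectly. Pigment dims the iris root and back surface, and the pupil margin merges with the lens. The exported iris volumes are probably low, and drug content calculated from them would be low in proportion.

So the outlines come first. On every slice I will carry the root out to the ciliary body junction, then restore the pupil margin and posterior pigment epithelium. I will also put the angle recess at its true apex and fix the front of the lens. A colleague should check my work, since the root is uncertain even by hand.

Then I will recompute V ≈ (π/N) Σ(A × r) over the 2N halves of my N evenly spaced slices, with A the outlined area and r its centroid's distance from the axis.

Human irises can read 7-10% low and chambers about 1% high, but I cannot assume that for rabbits. If time runs short, I will correct a subset, estimate our own offset from the paired differences, and label adjusted values as estimates.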